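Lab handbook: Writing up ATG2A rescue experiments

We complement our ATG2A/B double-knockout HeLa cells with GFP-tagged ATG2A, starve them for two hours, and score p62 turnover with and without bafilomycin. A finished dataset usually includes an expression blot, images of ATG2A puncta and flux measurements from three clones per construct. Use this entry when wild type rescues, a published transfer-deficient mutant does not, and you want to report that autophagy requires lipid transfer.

1. Find out whether membrane tethering was measured for your exact mutant under relevant conditions. This matters most, because a normally expressed and localised protein can still fail to capture a second membrane. Several such mutants reportedly tether poorly, although the evidence is one brief, unquantified in vitro observation of unknown relevance in cells.

2. If data are lacking, compare purified mutant and wild type for capture of fluorescent liposomes by bead-bound membranes. Titrate the protein, since saturation conceals defects. Include a no-protein control, since native vesicles can bind liposomes unaided.

3. Measure transfer with matched lipids, vesicle sizes and partners, as WIPI4 and membrane-anchored LC3B enhance both activities. Use donors containing 2% each of NBD- and rhodamine-labelled lipid, and divide NBD fluorescence by its value after detergent solubilisation. This cannot replace step 2, because weak tethering also reduces transfer.

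4. On beads, correct for the amount of donor bound. Calculate R = (dequenching dye signal − bleed-through) / quencher-channel signal, then divide by R without protein. Values above one indicate dequenching beyond simple binding. If you measure lipid retained after washing instead, check that the tether washes off and confirm by dequenching, since attached liposomes could pass for transferred lipid.

5. Claim support for a transfer requirement only when tethering is preserved while transfer and rescue are lost. Agreement among clones cannot substitute, because they all carry the same mutant.

6. If tethering is impaired or untested, write: "These residues are needed for a function beyond targeting. The result is consistent with a requirement for lipid transfer, but impaired tethering cannot be excluded." Do not infer that transfer is dispensable. Omit the caveat if intact tethering has been shown under comparable conditions, or if you claim only that the protein is required.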